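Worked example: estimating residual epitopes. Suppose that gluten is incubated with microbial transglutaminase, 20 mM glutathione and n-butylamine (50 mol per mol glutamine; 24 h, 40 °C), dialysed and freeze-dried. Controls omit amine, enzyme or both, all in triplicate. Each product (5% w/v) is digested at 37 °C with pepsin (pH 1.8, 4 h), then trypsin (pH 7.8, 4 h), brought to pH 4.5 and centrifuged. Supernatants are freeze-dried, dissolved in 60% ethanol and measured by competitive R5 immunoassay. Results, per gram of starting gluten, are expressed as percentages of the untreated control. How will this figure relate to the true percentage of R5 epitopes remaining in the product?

Competitive R5 assays detect short motifs such as QQPFP, even in small peptides, and attaching butylamine to their glutamines hinders recognition. Only dissolved material is measured, so could poor extraction mimic epitope loss? That would require much of the treated gluten to remain insoluble after digestion. However, gluten has little lysine for cross-linking, the excess amine outcompetes it, and eight hours of proteolysis releases peptides that generally dissolve well in 60% ethanol, with or without butyl groups. The enzyme-only control, where cross-linking is most favoured, would expose an appreciable loss from that cause.

The figure should therefore approximate the true percentage of R5 epitopes remaining, within ordinary assay error.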